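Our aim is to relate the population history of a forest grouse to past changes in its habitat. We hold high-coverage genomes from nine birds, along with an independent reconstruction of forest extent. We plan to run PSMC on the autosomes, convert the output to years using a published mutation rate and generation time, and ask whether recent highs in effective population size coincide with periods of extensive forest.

Before matching any high to the forest record, we will establish whether it depends on how PSMC groups time. The default grouping can yield a false peak one interval wide, which could line up with a habitat change by chance. Simply subdividing the first interval for every bird is not a sufficient safeguard. That change can create spikes as well as remove them, and whether it creates them in grouse is untested.

**Runs.** Each bird will be fitted with `-p "4+25*2+4+6"`, `-p "2+2+25*2+4+6"` and `-p "1+1+1+1+25*2+4+6"`. The input, remaining options and scaling values will stay constant. The first pattern is the undivided default and provides the baseline for recognizing a spike added by subdivision.

**Inspection.** We will make one panel per bird containing all three fits. We will flag any recent interval that towers over those beside it. An increase extending through several intervals will not be flagged or selected against.

**Decisions.** A bird whose fits agree without flags will keep the default. For a bird whose flags change between fits, we will display the fit with the least extreme isolated peaks, as a working convention, and exclude the changing peaks from the habitat comparison. A peak flagged in every fit will prompt a review of that bird's data quality, and its period will be left open unless another method corroborates it.

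**Differences among birds.** Because the setting alone can make two histories diverge, we will describe birds as differing only after seeing the difference under an identical pattern.

**Reporting.** The paper will give the display rule, the pattern assigned to each bird and every panel. Should the extra runs prove impossible, we will use the default and draw nothing from any recent one-interval peak. Otherwise, we will compare forest extent with the broad trends that hold across the three fits.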